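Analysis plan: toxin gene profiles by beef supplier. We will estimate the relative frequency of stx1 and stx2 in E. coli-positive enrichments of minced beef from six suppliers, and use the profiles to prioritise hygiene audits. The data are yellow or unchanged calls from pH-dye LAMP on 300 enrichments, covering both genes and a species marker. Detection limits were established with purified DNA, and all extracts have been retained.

Before ranking suppliers, we will validate each gene in beef. One primer set can amplify in food extracts without changing the dye, despite good limits on purified DNA, making its gene look falsely rare. Replicate target-free portions will receive tenfold spikes from 1 to 10,000 CFU before enrichment. We will compare colour with gels of those reactions and qPCR of the extracts. Wherever colour is less sensitive or remains unvalidated, species-positive samples negative for that gene will be retested by qPCR. Supplier profiles will use the confirmed calls.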